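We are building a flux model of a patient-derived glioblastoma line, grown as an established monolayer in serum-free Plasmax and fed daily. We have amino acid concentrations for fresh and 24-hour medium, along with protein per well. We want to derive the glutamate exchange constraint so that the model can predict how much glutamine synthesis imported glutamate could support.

Derive the constraint from new samples taken in the first hours after feeding. With starting concentration C, volume V, protein P and uptake q, concentration initially follows C − qPt/V, reaching zero around t = CV/(qP). These monolayers can exhaust their 100 µM within about 3 hours, leaving 21 hours near zero. The endpoint calculation then returns CV/(24P), which contains the supply but no q. Instead, use q = early fall (µM/hour) × V (mL)/P (mg), in nmol/hour/mg, applying it only until depletion. Findings differ between laboratories, so confirm your line's timing.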